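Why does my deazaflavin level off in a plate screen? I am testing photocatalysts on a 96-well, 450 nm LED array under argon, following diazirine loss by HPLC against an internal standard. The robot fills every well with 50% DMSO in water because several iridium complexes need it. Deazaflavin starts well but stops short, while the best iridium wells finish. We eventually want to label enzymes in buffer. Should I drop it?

Curves like yours can arise when the catalyst dies before the substrate runs out. Lit deazaflavin oxidises DMSO to dimethyl sulfone, and that chemistry speeds its decomposition. It happens in a well as readily as in a vial, whatever detector you use, so keep the candidate for now.

Reprogram its wells for phosphate-buffered saline, pH 7.4, with 10 µM catalyst, 100 µM diazirine and only 2% DMSO from stocks. Keep hydrophobic iridium in your present mixture, and add a water-soluble iridium complex in buffer as a direct comparator. Retain some deazaflavin wells at 50% too, since evidence on the size of the effect is sparse and no cutoff is known.

Sample at 1, 2, 5 and 15 minutes. Percentage conversion is 100 × (1 − R/R₀), using diazirine-to-standard peak area ratios from illuminated wells (R) and covered wells (R₀).

To check the explanation, compare catalyst absorption before and after illumination and look for sulfone near 3.1 ppm by proton NMR. Then confirm your finalists on an enzyme in aerated buffer.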